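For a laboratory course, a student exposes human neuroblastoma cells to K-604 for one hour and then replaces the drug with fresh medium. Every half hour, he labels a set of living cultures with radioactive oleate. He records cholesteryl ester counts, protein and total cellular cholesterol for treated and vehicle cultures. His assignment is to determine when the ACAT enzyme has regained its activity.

**1. If total cholesterol matches between groups, can he trust the counts to show recovery?**

No. Inhibition quickly enriches cholesterol in the membranes surrounding ACAT without necessarily changing the cellular total. Freed enzyme uses this extra substrate, pushing labeling past vehicle and making recovery appear earlier than it is.

**2. What should he measure instead?**

He should assay solubilized ACAT with cholesterol held in excess. At each time, he lyses cells in buffer containing 2.5% CHAPS and 1 M KCl, then combines 10 µL with 100 µL micelles (9.3 mM taurocholate, 11.1 mM phosphatidylcholine, 1.8 mM cholesterol). Five minutes on ice precede exactly ten minutes at 37°C with about 10 nmol albumin-bound radiolabeled oleoyl-CoA. Following extraction and TLC, he compares blank-corrected ester formation per minute per mg protein with vehicle harvested simultaneously.

**3. How does he know the preparation hasn't erased the inhibition?**

Cultures harvested without washout should show less activity as the dose rises. K-604's effect persists through detergent and dilution, but any other inhibitor needs its own test.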